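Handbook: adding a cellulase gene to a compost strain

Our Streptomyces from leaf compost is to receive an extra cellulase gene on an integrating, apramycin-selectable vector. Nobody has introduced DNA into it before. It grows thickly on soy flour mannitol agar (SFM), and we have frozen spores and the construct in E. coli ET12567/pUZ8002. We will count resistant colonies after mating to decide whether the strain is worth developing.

Blank SFM plates could wrongly condemn a usable strain, since agar that supports growth may yield no exconjugants.

1. Mate on casein starch agar and SFM from the outset, both with 10 mM MgCl₂. Medium can decide success, though evidence is limited, so compare.
2. Try the methylating donor S17-1 too. Where methylated DNA is tolerated, yields can rise over tenfold.
3. Keep plates at least ten days, and restreak shiny, nonsporulating colonies on selective agar without added magnesium or calcium. These salts can disguise true exconjugants. Confirm integration by PCR.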